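A culture grows well in phosphate alone, so the buffer must be innocent. That reading fails in mildly acidic broth, where concentrated phosphate can turn a stimulating organic acid into an inhibitor, possibly through ionic strength.

Clean, repeatable data can also deceive. Highly reduced vitamin B12 on the light sensor CarH oxidises sooner in Tris than in phosphate, possibly because Tris reacts with it. In each case, the medium takes part unnoticed.

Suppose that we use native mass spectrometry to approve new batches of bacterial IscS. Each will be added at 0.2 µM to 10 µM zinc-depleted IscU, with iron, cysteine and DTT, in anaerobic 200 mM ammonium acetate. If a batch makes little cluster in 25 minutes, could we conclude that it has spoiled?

This test relies on a single concentrated salt, and sheer numbers can make minor interactions decisive. Like the phosphate and Tris, acetate affects the outcome. It inhibits assembly, although nobody has established how, so we could discard healthy enzyme. Judge batches as follows.

1. Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0, in place of acetate.
2. Follow assembly anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, including a trusted batch.
3. Compare initial slopes, expecting some inhibition by formate even with good enzyme.
4. Infuse fresh formate reactions, and reject a batch only if it lags behind the trusted one in the same buffer.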